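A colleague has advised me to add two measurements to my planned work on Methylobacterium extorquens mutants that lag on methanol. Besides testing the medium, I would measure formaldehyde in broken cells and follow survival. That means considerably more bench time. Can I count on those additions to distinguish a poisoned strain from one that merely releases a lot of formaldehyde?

Yes, they separate cases that look alike in the medium. When PA1 moves from formate to methanol without lanthanides, ΔefgA and ΔttmR both lag with severalfold excess formaldehyde outside. Your added measurements reveal that ΔefgA has twice the normal internal peak and loses viability, while ΔttmR is normal in both respects.

Collect pellets and colony counts throughout the lag, always including wild type, and express lysate formaldehyde per total cell volume. Take a raised pool with declining survival as support for poisoning. Where both match wild type, look for another explanation.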